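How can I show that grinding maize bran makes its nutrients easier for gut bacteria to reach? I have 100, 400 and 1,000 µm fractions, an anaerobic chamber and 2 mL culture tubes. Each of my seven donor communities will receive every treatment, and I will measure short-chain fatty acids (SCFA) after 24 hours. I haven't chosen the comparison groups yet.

Best answer. Donor variation is the usual worry, but you can compare within donors, since each gets every treatment.

The harder problem is that your additive has bulk as well as the property you care about. Tested only against its absence, it collects credit for whatever similar bulk would do. Fly researchers meet this when an overproduced protein shifts daily activity, yet unrelated proteins shift it too, possibly because making any extra protein strains the cells.

Your equivalent of an unrelated protein is a particle that nothing can eat. Without one, you may assign too much of the fine fraction's advantage to nutrition. Inedible particles can raise SCFA modestly, with smaller ones doing more, perhaps by offering attachment sites. Not every lab finds this, so test it with your communities.

Run the bran at 20 mg per tube with 0.05% glucose, plus a bran-free control. Alongside it, run washed glass beads in your three sizes at 0, 20, 150 and 500 mg. Put 5% glucose in that entire series, since the cultures need something to ferment and the effect can persist at that level for 24 hours. Also try a glucose level that yields about as much SCFA as your bran. Before claiming better access, see whether bran's size effect exceeds that of beads at similar surface area.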